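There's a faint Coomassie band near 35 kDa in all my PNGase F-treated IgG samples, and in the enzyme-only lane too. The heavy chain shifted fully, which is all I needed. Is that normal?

Yes, that's the PNGase F itself. It runs at about 35 kDa, and a typical digest contains enough to show faintly with Coomassie, as your enzyme-only lane confirms. Since the heavy chain shifted fully, the digest worked and you can carry on. If the gel goes into a figure, just label that band as PNGase F.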